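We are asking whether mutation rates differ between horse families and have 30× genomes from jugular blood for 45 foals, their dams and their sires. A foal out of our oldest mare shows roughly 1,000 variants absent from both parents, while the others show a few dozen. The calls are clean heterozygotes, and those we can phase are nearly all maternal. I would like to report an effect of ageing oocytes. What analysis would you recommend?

A de novo call means only that an allele was seen in the offspring and missed in the parental tissue you sampled. Blood can become dominated by one cell lineage, and if that lineage has lost a chromosome segment, its alleles almost disappear from the reads while remaining in the eggs. The foal then shows clean, maternal, apparently new heterozygotes.

Begin by graphing the calls against genomic coordinate. A raised mutation rate should affect the whole genome, whereas loss in the mare's blood gives one dense block.

Within any block, calculate each parent's ratio of heterozygous to homozygous genotypes and compare it with your other horses. Inbreeding also creates homozygous stretches, so search the mare's reads for traces of the foal's alleles, including at sites your caller rejected. Reduced coverage supports a deletion, although copy-neutral loss would leave coverage intact. Heterozygous genotypes in her hair roots would resolve any doubt.

Finally, exclude the block and compare the remaining count with that expected for the parents' ages. If it fits, this foal offers no evidence of unusual oocytes.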